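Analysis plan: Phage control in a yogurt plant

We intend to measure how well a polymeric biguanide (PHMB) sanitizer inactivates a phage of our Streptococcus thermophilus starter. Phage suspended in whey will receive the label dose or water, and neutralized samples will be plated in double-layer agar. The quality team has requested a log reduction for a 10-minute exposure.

PHMB can give erratic plaque counts with some dairy phages, leaving a one-plate estimate wrong by an unknown amount. Whether streptococcal phages behave this way is not established, so the analysis will proceed in three stages.

First, we will compare equal phage inputs in water and in sanitizer that has already been neutralized. A clear shortfall in the latter will mean improving the neutralizer and rerunning the experiment.

Second, we will sample at 2, 10, 20 and 30 minutes and plate each tenfold dilution, going beyond the first one expected to be empty. Every plate will get its own titer: plaques ÷ (mL plated × total dilution as a fraction, including neutralization).

Third, we will judge agreement against the variation in the water control. If treated titers climb again or differ among dilutions by more than that, the quality team will receive only a lower bound on survival, taken from the highest well-supported titer at 10 minutes or later. Otherwise, they will receive log₁₀(control ÷ treated), described as a reduction in plaque-forming units.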